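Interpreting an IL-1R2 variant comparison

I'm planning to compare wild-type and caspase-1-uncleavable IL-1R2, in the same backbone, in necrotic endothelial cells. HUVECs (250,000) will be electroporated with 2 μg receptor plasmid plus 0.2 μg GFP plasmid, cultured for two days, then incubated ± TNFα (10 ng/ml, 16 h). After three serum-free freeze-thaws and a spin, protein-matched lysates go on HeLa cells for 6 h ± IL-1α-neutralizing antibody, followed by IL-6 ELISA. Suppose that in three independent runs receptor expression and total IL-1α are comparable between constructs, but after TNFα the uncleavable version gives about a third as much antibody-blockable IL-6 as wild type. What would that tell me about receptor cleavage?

It would tell you that cleavage of IL-1R2 at the caspase-1 site is needed for full IL-1α activity in necrotic lysates of these TNFα-treated cells. With comparable amounts of receptor and cytokine, preventing cleavage removes about two thirds of the IL-1α-dependent response. That supports a model in which intracellular IL-1R2 holds IL-1α inactive and cleavage frees it.

Your measurements make that reading fairly direct. The neutralizing antibody identifies the part of the IL-6 signal that is due to IL-1α, separating it from IL-1β, residual TNFα and any IL-6 already in the lysate. Comparable total IL-1α means the mutant cells have not simply made less cytokine, and comparable receptor expression means they do not simply contain more decoy. What differs is how much of the IL-1α is available to signal.

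Electroporation and plasmid DNA can stress HUVECs and trigger DNA sensing, so it is reasonable to ask whether delivery itself is shifting IL-1α activity. To explain a threefold gap, however, it would have to act very differently on the two groups. Both receive the same pulse, the same amount of DNA and the same backbone, with only a small change at the cleavage site, followed by the same two days of recovery. Protein matching allows for differences in cell yield, and the result holds across three runs. Even if the DNA activated some caspase-1, it would do so in both groups, and the difference would still depend on whether the receptor could be cut. Delivery therefore does not account for your result.

The remaining third is unsurprising, since the cells still have their own cleavable receptor and some will not have been transfected. You could report that cleavage-resistant IL-1R2 lowers IL-1α-dependent IL-6 induction to about a third of the wild-type level, indicating that receptor cleavage controls the activity of the IL-1α released on necrosis.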